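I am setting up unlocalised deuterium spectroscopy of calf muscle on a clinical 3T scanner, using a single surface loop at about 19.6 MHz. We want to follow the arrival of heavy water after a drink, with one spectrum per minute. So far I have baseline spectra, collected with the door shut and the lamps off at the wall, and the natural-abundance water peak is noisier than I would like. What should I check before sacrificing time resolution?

Check the room with its lighting circuit isolated. A wall switch may leave power supplies running and emitting at your frequency, which simply toggling the lamps cannot expose.

Have facilities locate the breaker (try the technical room) and confirm that you may use it without losing safety systems or participant monitoring. With a phantom, no transmission and unchanged receiver settings, cycle several times through lit, wall-off and breaker-off. Divide each noise standard deviation by the breaker-off value. Improvement is not guaranteed, but if wall-off repeatably exceeds one, isolate the lighting for every acquisition.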